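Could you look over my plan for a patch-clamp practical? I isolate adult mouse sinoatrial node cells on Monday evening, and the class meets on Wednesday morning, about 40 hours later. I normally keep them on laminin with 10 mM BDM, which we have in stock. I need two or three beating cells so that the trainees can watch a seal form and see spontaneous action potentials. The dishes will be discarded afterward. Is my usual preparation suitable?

Yes, keep your usual preparation.

BDM causes trouble when the work requires a preserved population. Over 40 hours, cells in it tend to shorten and become round, much as they would with no contraction blocker, leaving only a few that resemble fresh cells. For population work, the choice would be 20 µM (S)-nitro-blebbistatin, which holds both length and the proportion of spindles. About 6.5 µM ordinary blebbistatin holds length with a small loss of spindles. Your class needs just two or three cells and will draw no conclusions about the rest, so picking the best ones is entirely appropriate.

1. On Monday, plate the cells on laminin in medium with 10% serum and 10 mM BDM. Use several coverslips so that one mishap does not end the demonstration.
2. Give them four hours at 37°C to attach, then change to serum-free medium with the same BDM concentration.
3. Before Wednesday's class, search the coverslips for well-attached, elongated cells. Rounded neighbors are to be expected and are no reason to discard a coverslip.
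4. Move a promising coverslip to the chamber and wash out the BDM with your warm recording solution. The drug suppresses contraction and should be gone before you record.
5. Choose a spindle that resumes regular beating, form a seal, and record in current clamp as you normally would.
6. Tell the trainees that you chose the cell for its condition, and label any saved traces as examples from selected cultured cells.

Experience with these supplements varies from lab to lab, and the evidence is limited. If you have not already done so, rehearse the schedule once and confirm that your dishes contain enough patchable cells at 40 hours. Provided they do, the BDM on your shelf is all this practical requires.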